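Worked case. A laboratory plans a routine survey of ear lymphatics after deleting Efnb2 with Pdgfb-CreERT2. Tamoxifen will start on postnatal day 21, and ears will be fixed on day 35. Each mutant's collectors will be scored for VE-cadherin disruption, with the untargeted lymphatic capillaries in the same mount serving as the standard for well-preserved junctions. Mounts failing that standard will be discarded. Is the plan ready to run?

An internal standard must be independent of the manipulation, and this one is physically connected to its target. Where one structure empties into another, failure of the second can alter the first.

The capillaries here drain into the mutant collectors. Real capillary abnormalities would be read as poor preservation, so the laboratory would discard informative ears, possibly the worst affected, and understate the phenotype.

The plan needs revising. Under these conditions, collector disruption is accompanied within two weeks by disorganized buttons in unrecombined capillaries, even though the mice face no other challenge. Faulty drainage probably explains it. Such capillaries cannot be presumed normal, just as their disruption in a pan-lymphatic mutant cannot be presumed intrinsic.

Judge preservation from tamoxifen-treated control littermates processed in the same batch. Map recombination with a reporter, and distinguish segments by valves, blind ends and position. Classify collector junctions as linear, thick or reticular, jagged, or discontinuous, and compare fractions per mouse. Retain mounts with irregular capillaries, and measure their buttons against those of control capillaries.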